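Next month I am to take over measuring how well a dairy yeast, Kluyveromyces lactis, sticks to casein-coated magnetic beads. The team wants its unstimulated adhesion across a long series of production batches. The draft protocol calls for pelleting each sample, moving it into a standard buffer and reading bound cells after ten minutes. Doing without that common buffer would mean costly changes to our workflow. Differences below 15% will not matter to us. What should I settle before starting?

A hasty run could credit the yeast with stickiness that my preparation gave it. In S. cerevisiae displaying Als5p, one spin and gentle resuspension raises initial adhesion and aggregation about 1.7-fold, even with the medium unchanged. That isn't established for K. lactis, so I'll treat pelleting as a possible influence. Since giving it up would be expensive, a comparison is worth the time.

First, I'll grow at least two cultures in a buffered medium that suits this yeast. From each I'll gently pipette three aliquots that never see the centrifuge or vortexer. These matter most, because no comparison among washed samples can show what the wash itself does.

Second, I'll spin three more aliquots at the draft settings and gently resuspend them in their own medium. This isolates pelleting and resuspension from any change of liquid.

Third, I'll test the buffer exchange separately, putting another three through the full draft preparation. They too get compared with the never-centrifuged cells.

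Fourth, I'll look at each preparation under the microscope for clumps. Then I'll assay them all for ten minutes with identical bead ratios, shaking and temperature, collect the beads magnetically, wash once and quantify bound cells.

Fifth, I'll divide each treated mean by the untouched mean from the same culture. If the preparation is harmless, I expect no extra clumps and ratios between 0.85 and 1.15, with scatter small enough to resolve that margin. A response like that of Als5p would put the spun samples well above it. I won't count on a slower spin, a filter or a recovery period to rescue that result, since those remedies are untested.

I'll book the comparison for my first week and keep the draft protocol only if both treatments match the untouched cells. Otherwise, I'll run the series on never-centrifuged cells directly in buffered growth medium.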